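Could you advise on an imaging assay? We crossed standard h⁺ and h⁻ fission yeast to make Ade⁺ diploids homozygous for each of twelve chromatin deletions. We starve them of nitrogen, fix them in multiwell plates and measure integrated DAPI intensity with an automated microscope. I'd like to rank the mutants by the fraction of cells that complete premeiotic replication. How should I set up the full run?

Remake the strains before imaging. Diploids selected by ade6 complementation include cells that mate or express just one mating type, probably through continued switching. The latter should remain at 2C, so DAPI intensity would score them as replication failures.

Put each deletion into nonswitching mat1-P H1Δ17 and mat1-M H1Δ17 parents, with natMX linked to one mat1 allele and hphMX to the other. Cross them, select on both antibiotics and use fresh colonies. Before ranking anything, confirm with differently colored map3 and mam1 promoter reporters that starved cells express both mating types.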